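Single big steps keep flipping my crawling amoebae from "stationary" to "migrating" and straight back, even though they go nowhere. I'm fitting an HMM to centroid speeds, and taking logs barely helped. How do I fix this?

If your emissions are Gaussian, replace them with Student's t, using five degrees of freedom and a variance shared across states. Even after taking logs, a Gaussian can treat one big step as overwhelming evidence for migration, whereas the t limits its influence. Also fix the switching probability low enough that one out-and-back step cannot force a flip. Try 0.003 per frame, then vary it, since bout durations depend on it.

Your big steps are most likely pseudopods extending and retracting, or the outline briefly changing, which shifts the centroid out and back. Speed ignores direction, so both moves look like migration.

Watch a dozen of these events with the outline overlaid and plot cell area alongside. An abrupt area change suggests a segmentation error, such as merging with debris or a neighbour, so fix the mask or mark those frames as missing. A smooth extension and withdrawal is real shape change. If every cell jumps together, register the images to remove stage movement.

If flips remain, fit net displacement instead of speed. Apply a three-frame running median to x and y, which removes single-frame excursions, and calculate displacement over non-overlapping windows. Start with five to ten frames, aiming for longer than a pseudopod cycle but well short of a migration bout. Straightness, meaning net displacement divided by path length, is a useful second feature.

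Failing that, require migrating bouts to last at least three windows and cover about one cell length. Whichever fix you use, check against a few hand-scored cells that real short runs survive.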